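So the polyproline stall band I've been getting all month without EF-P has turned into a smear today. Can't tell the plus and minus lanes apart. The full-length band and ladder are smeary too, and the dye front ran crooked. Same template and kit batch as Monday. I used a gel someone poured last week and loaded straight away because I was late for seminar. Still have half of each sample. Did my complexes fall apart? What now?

Your complexes are probably fine. Their falling apart wouldn't smear the ladder or bend the dye front, so this points to the gel or the run. The gel may have dried or deteriorated, and unrinsed wells or leaking buffer could also do it.

Rerun on a fresh gel with fresh running buffer. Use neutral Bis-Tris if your stall band is peptidyl-tRNA, because alkaline conditions hydrolyse the ester bond. Flush the wells, check that the inner chamber holds its level, and use Monday's settings. If this is a urea gel for toeprints, pre-run it for 20–30 minutes and flush out the urea immediately before loading.

Keep the remaining samples frozen until then, and avoid reheating peptidyl-tRNA. Since you only have half left, run the ladder alone for ten minutes and check that the front is straight before committing them. Include some of Monday's sample if you have any.

If the ladder comes out sharp but your samples still smear, then suspect the samples and set up new reactions with fresh loading buffer and RNase-free reagents.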